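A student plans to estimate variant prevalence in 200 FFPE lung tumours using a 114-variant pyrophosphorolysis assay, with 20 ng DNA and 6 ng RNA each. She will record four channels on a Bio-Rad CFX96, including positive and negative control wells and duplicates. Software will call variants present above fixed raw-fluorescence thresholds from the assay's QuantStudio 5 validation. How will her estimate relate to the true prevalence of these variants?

Let's follow a mutant molecule through the plate. It is amplified, meets its probe, allows pyrophosphorolysis and triggers the isothermal reaction that lights up a dye. Provided temperatures and transfer times are kept to protocol, it experiences much the same chemistry in either machine. Small differences between days, operators or lots should mainly affect borderline samples.

The trouble starts when the light leaves the well. Raw fluorescence is in arbitrary units set by each instrument's illumination, filters, detector and processing, and the conversion differs for each channel. Could the two scales be close enough anyway? As a rough guide, a QuantStudio 5 reports signals in the hundreds of thousands to millions, while a CFX96 reports thousands to tens of thousands. That gap is likely to be tenfold or more, so even a fully developed positive reaction may never reach the imported threshold.

Duplicates would simply agree on the wrong call, and negative controls would look perfect. The positive controls should expose the problem by showing good curves yet being called negative, but they will not rescale a fixed threshold.

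We should therefore expect a severe underestimate, possibly almost no calls, or invalid plates if the software enforces its controls. That figure would tell us little about true prevalence. Before using the 200 tumours, she should either move to a QuantStudio 5 or establish CFX96 thresholds for each channel with known negative FFPE samples and positives near the detection limit, then verify them on independent samples.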